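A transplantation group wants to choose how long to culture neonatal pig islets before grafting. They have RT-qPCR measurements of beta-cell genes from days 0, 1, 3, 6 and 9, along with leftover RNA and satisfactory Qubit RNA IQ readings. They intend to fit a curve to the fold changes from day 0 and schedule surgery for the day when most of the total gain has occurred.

Measure the RNA integrity number (RIN) of the leftovers by electrophoresis, and fit only days with similar, adequate values, preferably 7 or above.

To see why, let N be a transcript's true abundance and f the fraction still amplifiable. At equal input, qPCR detects fN, so:

Observed fold change = true fold change × f(late)/f(early).

If damage delays the early sample by d cycles, that last factor equals (1 + E)^d, where E is fractional primer efficiency. Three cycles at perfect efficiency create an eightfold apparent gain. Normalization cancels it only if the reference transcript suffers equally, which cannot be assumed.

Here f probably grows with time, as RNase-bearing acinar cells disappear. Presume days 0 and 1 have RINs around 2 to 3 until measured. The curve could then exaggerate early maturation and suggest grafting too soon.

IQ cannot establish that f is steady, because heavily fragmented RNA can still score well. That evidence is sparse, so plot raw reference Ct against both scores yourself. If the early days fail, refit from about day 3.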